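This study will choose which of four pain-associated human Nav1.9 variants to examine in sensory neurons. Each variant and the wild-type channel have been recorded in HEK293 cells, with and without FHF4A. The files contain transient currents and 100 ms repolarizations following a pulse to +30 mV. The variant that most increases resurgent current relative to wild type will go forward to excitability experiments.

Variants will be ranked on the FHF4A-dependent hump, which peaks roughly 2 ms into repolarization. We will take the leak-subtracted inward peak within a fixed interval between the decay of FHF-free tails and the onset of slow current, then divide by peak transient current near −30 mV.

Nav1.9 also develops a nondecaying current over tens of milliseconds, even without FHF. This is probably window current, and it will be tabulated separately. A variant that merely enlarged it could rank first by whole-sweep maximum, or last after end-of-step subtraction, so we will use neither measure.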